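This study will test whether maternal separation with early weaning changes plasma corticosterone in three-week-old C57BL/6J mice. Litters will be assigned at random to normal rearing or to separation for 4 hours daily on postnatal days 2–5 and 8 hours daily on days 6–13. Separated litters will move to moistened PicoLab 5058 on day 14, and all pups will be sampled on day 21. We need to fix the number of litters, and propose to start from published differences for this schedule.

**Expected effect.** Pups weaned onto moistened complete chow under this schedule have day 21 weight and corticosterone close to dam-reared values. Pups given recovery gel alone are lighter and have elevated corticosterone. We therefore expect little or no rise. No estimate obtained on gel will enter the calculation, even after discounting, because it describes a different treatment.

**Inputs.** A pilot on our own chow will estimate the group difference and the standard deviation (SD) of litter means. Each litter will contribute one mean to the pilot and to the final two-sample comparison.

**Sample size.** For 80% power at two-sided α = 0.05, litters per group will be about 16 × (SD/difference)². A difference of half an SD would thus require about 64 litters per group.

**Reporting.** We will state the food product, formulation, amount, feeding window and chow access, and keep them identical in the pilot and main study.

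**Decision.** If the required number is within our breeding capacity, we will enroll that many litters. Otherwise, we will drop a corticosterone rise as the primary endpoint.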